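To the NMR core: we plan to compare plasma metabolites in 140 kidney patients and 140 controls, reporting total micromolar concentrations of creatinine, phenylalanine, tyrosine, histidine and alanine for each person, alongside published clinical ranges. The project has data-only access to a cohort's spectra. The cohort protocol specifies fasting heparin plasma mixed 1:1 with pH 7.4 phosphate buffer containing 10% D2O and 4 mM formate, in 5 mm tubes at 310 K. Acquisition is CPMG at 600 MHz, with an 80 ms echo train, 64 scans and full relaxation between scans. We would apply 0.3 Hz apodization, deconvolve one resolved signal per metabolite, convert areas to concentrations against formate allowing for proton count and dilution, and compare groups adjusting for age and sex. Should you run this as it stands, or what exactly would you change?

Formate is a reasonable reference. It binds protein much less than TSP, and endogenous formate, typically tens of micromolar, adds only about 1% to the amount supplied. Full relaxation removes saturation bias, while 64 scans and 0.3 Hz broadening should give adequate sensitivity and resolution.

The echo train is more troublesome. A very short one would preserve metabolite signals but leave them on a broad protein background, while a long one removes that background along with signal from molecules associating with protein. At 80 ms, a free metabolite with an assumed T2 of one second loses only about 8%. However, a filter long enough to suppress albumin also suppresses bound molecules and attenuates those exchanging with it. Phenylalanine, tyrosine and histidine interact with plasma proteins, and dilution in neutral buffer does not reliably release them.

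Binding may also differ in kidney disease, so the loss need not cancel between groups.

With data-only access, any measure of that loss must come from the spectra themselves. Faster transverse relaxation both weakens an echo and widens a line, so under fast exchange each surviving peak should carry a record of its attenuation. Poor shimming also widens lines, but formate reveals that contribution.

Simple decay predicts a correction of exp(π × 0.5 × 0.08), or 1.13, for 0.5 Hz of extra width. That assumes all missing signal is lost through one averaged relaxation rate, which is untested. The limited experimental evidence so far gives nearer 1.3, and shows that creatinine also needs substantial correction. Neither fact could have been deduced here.

The analysis should therefore change. Record protein-free standards with the same buffer, temperature and apodization. For each metabolite in each spectrum, subtract the standard's linewidth, then subtract formate's excess width over its own standard. Multiply the visible concentration by 1 + 0.57 times the remainder in Hz, the empirical relation at 600 MHz and 80 ms.

Check the procedure on certified reference plasma, expecting agreement within about 10%, and withhold totals where overlap prevents a reliable width. Compare the groups and clinical ranges using these linewidth-corrected estimates.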